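Dear colleague,

A brain mask is meant to keep an imaging analysis inside the brain, often by requiring a minimum brightness. When EEG equipment dims some cortex, probably through its cables, that cortex is excluded too. Activity on both sides can then look one-sided.

A criterion that fails one class of real cases can thus manufacture a contrast, which brings me to your plan.

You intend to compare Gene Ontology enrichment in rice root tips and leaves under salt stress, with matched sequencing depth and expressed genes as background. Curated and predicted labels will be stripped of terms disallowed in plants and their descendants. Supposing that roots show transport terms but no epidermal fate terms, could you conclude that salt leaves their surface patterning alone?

You could not. Your stripping step is the mask, and epidermal cell fate specification is the dimmed cortex. It is curated for root genes, but its ancestor, epidermis development, has been disallowed in plants. Transport would dominate a contest that this term never entered.

Please build your vocabulary in the other direction. Begin with experimental terms from every green plant, and add the plant-only terms and all ancestors. Where a constraint objects, read the annotations and keep what plants really do. Lift out-of-set predictions to their most specific allowed ancestors. Then confirm that the epidermal terms are included before you test again.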